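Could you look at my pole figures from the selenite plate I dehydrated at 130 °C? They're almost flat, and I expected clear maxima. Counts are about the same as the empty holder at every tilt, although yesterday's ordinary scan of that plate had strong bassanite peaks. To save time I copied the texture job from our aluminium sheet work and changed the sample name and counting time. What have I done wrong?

The copied job is almost certainly still using the aluminium 2θ positions. A pole figure is collected with the detector fixed on one reflection, so if that angle misses your peaks, you get background at every tilt. With copper radiation, look for values near 38.5°, 44.7° and 65.1° in the job file. Your flat figures say nothing yet about the plate's texture.

Replace those with the strong bassanite peaks near 14.7°, 25.7°, 29.7° and 31.9°, taking exact positions from yesterday's scan, and make sure omega follows at half of 2θ. I would measure the last three, since 14.7° gives the same poles as 29.7° and defocuses more on tilting. Keep 31.9° even if it was weak yesterday, because those planes are inclined to the c axis and help fix the orientation. Move the background positions to clear parts of the pattern, and replace any inherited aluminium defocusing correction, ideally with one measured on randomly oriented bassanite powder.

Before the full run, do a five-minute scan from 10° to 35° on the texture stage with the texture optics. Then sit on a strong peak and rotate phi at a few tilts, where clear changes in counts indicate texture. If the peaks are missing, check plate height, centring and slits, and rock omega a few degrees, as a strongly oriented plate can miss the diffraction condition after remounting. A peak at 11.6° means some gypsum is present, in which case its 29.1° reflection could leak into your 29.7° figure through a wide slit.

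Start with 5° steps to about 70° tilt at 1 to 2 seconds per point, then remeasure sharp maxima in 1° to 2° steps. Mark a known crystal edge on the holder so you can relate the result to the parent selenite. If the plate is textured, expect several maxima per figure, since bassanite is nearly hexagonal, its reflections overlap, and it can form in more than one orientation.

If the figures stay flat with counts well above background, that may be real. Gypsum only a millimetre thick can give essentially random bassanite beneath aligned surface needles, probably because trapped water drives dissolution and reprecipitation. Copper radiation samples only tens of micrometres, so any maxima may not represent the interior. To test for inherited orientation, grind some selenite to micrometre size before heating, so water escapes easily, and look for single-crystal spots from individual grains by low-dose electron diffraction.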